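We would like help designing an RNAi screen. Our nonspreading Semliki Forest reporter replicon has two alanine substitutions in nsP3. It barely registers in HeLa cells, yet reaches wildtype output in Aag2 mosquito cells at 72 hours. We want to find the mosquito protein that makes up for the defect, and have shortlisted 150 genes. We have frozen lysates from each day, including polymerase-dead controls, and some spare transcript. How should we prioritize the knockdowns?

Start with your freezer, because the screen assumes that the RNA growing in Aag2 cells is still mutant. By 72 hours, wildtype revertants may have replaced it. You would then be screening ordinary wildtype replication for a rescue factor that need not exist.

Extract RNA from each day's lysates and treat it and the spare transcript with DNase. Amplify across the substitutions by RT-PCR, with a control lacking reverse transcriptase, and inspect the Sanger traces yourself. For every edited position, calculate wildtype peak height over total peak height. Trust a mutant-only trace only where replicon RNA is well above the dead control. Otherwise, use a later sample or the negative strand.

If the wildtype share grows from day to day, put the screen on hold, since the mutation is costly in both hosts. Remake the transcript from a newly isolated, sequenced clone to test for stray wildtype template.

If the substitutions hold, sequence overlapping amplicons for compensatory changes and check that early kinetics match wildtype. Then compare wildtype amplification between lines, as HeLa cells may simply expose a general defect. Rank genes only after those checks.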